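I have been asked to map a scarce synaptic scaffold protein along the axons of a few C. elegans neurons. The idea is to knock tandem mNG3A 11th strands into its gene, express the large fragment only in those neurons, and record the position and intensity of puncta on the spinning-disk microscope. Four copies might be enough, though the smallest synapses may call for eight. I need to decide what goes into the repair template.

Before ordering a template, I must measure what extra copies buy on this protein. On histone H2B in HeLa cells, four native mNG3A strands are only about a third brighter than one. Worm neurons may behave differently, but I could easily end up with a longer tag and hardly any more light.

First, I will make test fusions of the scaffold with one and four native strands. Both get the same promoter, co-expressed reference fluorophore, ratio of tag to large-fragment plasmid, and total DNA. I will subtract background and divide green by reference in the same neurons. If four copies give more than about double the signal of one, the native strand will do for a tag of up to four copies.

Second, if the gain is smaller, or if I need eight copies, I will redesign every repeat. That means dropping residues 14–16, the Asp-Met-Met tail, and adding one or two aspartates to the new C-terminus. Making each with and without tyrosine in place of phenylalanine 12 gives me four candidates. The redesigned strand labels HeLa and MDCK cells, which makes it worth trying in worms.

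Third, I will compare the candidates at the length I intend to knock in, with a native array of equal length beside them and the same normalization. Single strands would not tell me how the repeats behave. I should keep my hopes modest, since even in HeLa four redesigned copies give only a bit more than twice the light of one.

Fourth, I will look for aggregates in the most strongly expressing neurons. A clump could pass for a synapse, so I will check the puncta against an independent synaptic marker.

The template gets four native strands only if they pass the first test and show the small synapses. Otherwise it gets the brightest redesign that beats the native array without clumping.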